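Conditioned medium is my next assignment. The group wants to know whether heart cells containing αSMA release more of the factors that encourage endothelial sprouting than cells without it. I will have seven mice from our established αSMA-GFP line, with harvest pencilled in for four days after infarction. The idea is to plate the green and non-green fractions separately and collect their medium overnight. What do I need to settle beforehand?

I need to settle what will be in the non-green wells. At day 4 in these hearts, most GFP-positive cells contain αSMA, but about four in five αSMA-positive cells have no GFP. Most of the cells I am interested in would therefore end up conditioning my control medium. Staining only the green fraction would reassure me without revealing any of this, because it says nothing about the cells left behind.

The harvest date matters most. By day 10, reporter and protein agree closely in both directions, so I can get live αSMA-positive cells without missing the bulk of them. I will have to tell the group that the experiment no longer covers early secretion.

On the day, I will digest the ventricles to a suspension, exclude dead cells with 7AAD, and set GFP background on uninjured fibroblasts. I am moving all seven harvests to day 10, plating both fractions, and staining a portion of the non-green cells for αSMA before I label their medium as coming from negative cells.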